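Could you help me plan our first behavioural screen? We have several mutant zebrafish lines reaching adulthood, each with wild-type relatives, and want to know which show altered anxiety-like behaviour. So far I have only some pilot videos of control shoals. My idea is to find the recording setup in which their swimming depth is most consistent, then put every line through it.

Build two setups and put every line through both. Choosing by control behaviour falls short because wild types can look the same in settings that give very different answers for mutants. A line that packs along the bottom in view of the room may look normal once sheltered. Another may look normal in the open and rise to the surface inside a chamber.

First, prepare the exposed setup. Place a clear, uncovered tank on a central table with an unobstructed view around it. Roughly 400 lux from the ceiling and a light panel 40 cm behind the tank are suitable. Do not assume a white-walled box does the same job.

Second, prepare the enclosure. Put black panels around and over that tank, with steady overhead lighting inside. Hold water depth constant and brightness as close as possible.

Third, use pilot variance to choose the number of shoals, each of ten fish. Assign new shoals to each setup, or balance which comes first. Give five minutes of acclimatisation, followed by ten minutes of side-view video.

Fourth, average the fraction of fish in each vertical third for every shoal. Bottom scores alone can overlook surface-dwellers.

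Fifth, estimate D, the mutant mean minus the wild-type mean, in each setup, counting each shoal as one replicate. The interaction, D(exposed) − D(enclosed), tests whether context matters. A negative report needs intervals that rule out a meaningful effect in both, and should name the conditions.

Finally, check your findings. Watch home tanks in covered and open positions, and run a novel tank test on individuals. Confirm hits in an independent allele and rule out weak swimming with an endurance test. Report surface preference descriptively, as it need not mean calmness.

Support for this design comes from a single gene family and laboratory, and shelter has not been separated from lighting and background. How many of your lines will depend on setting is therefore something to measure.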